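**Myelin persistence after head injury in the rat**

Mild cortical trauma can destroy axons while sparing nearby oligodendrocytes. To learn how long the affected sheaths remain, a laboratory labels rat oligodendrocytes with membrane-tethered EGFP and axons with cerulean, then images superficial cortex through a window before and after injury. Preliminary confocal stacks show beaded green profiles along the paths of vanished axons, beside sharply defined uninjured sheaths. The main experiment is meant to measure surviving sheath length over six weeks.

Use two-photon excitation for the entire series, and include the faint membrane between beads in the length. A sheath deprived of its axon can thin into dim bridges between bright remnants. Confocal imaging may render these bridges as empty space, so that each one missed is scored as lost myelin. Sharp uninjured neighbors cannot vouch for the measurement, since they have not dimmed, and dividing by baseline does not restore undetected membrane.

1. Excite at 950 nm to image EGFP without exciting cerulean. Without that label, 920 nm is suitable. Collect stacks at 1.5 µm intervals through a 20×, 1.0 NA water objective.
2. Run a pilot on sheaths whose axons have degenerated. Adjust power, averaging, and threshold until the bridges are distinguishable from background. This matters greatly, because settings that suit healthy myelin can leave them invisible.
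3. Pick sheaths approximately parallel to the pia, trace them before injury, and use surrounding structures to place those traces over later stacks.
4. Follow each sheath on a projection of about eight slices, opening the individual slices at higher contrast wherever it seems interrupted.
5. Treat connected beads as a single sheath. Take off length only for receded ends and for gaps without signal that exceed the working limit of about 1.5 µm.
6. Express the result as 100 × current length / baseline length.

The case for this approach rests on qualitative observations from different microscopes, and the size of the error has not been established, so it should be checked in the rat preparation. Record beaded and healthy sheaths with both modes during the same session. If confocal lengths fall short only for the beaded ones, that difference estimates the bias. Even two-photon images may omit some membrane. A laboratory limited to confocal imaging can still demonstrate that sheaths outlast axons, provided it presents its lengths as likely minimum values.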